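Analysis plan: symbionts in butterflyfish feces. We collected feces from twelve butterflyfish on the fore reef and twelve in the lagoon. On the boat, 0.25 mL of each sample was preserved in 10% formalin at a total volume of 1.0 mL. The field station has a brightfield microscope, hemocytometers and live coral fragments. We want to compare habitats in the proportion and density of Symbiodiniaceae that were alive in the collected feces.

We will score the preserved cells by trypan blue exclusion. Symbiodiniaceae that enter 10% formalin alive reportedly still resist brief staining, whereas those already dead take up the dye. Scoring intactness would probably overestimate viability, because dead cells can keep their shape.

Evidence for this behavior is limited, so controls come first. We will isolate symbionts from fresh coral, heat-kill a portion, and fix healthy cells, killed cells and known mixtures. These will be processed like the feces, with storage time matched where possible. Healthy cells should remain brown, killed cells should turn blue, and mixtures should return their proportions. We will adjust staining and homogenization on these controls, and report intactness instead only if they fail to separate.

Each sample will then be handled as follows.

1. Homogenize it for about five seconds in a fume hood. Pass it through 120 µm and then 20 µm nylon mesh, and keep the filtrate.
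2. Mix 60 µL of filtrate with 40 µL of 0.4% trypan blue, giving 0.16%, and wait five minutes.
3. Make eight hemocytometer counts under brightfield with a 20× objective. Include round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body, confirming identity at higher magnification.
4. Record golden-brown cells as alive at fixation and blue cells as dead at fixation.
5. Calculate the live fraction as brown/(brown + blue). For live density, multiply brown cells per milliliter in the chamber by 4 for fixation and by 5/3 for staining.

Individual fish will be the replicates in the habitat comparison. Samples without detectable cells will enter density averages as zeros, but will have no defined live fraction. We will not interpret the results as gut survival, since fully digested cells are missed, or as capacity to divide, which must be tested on unfixed material.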